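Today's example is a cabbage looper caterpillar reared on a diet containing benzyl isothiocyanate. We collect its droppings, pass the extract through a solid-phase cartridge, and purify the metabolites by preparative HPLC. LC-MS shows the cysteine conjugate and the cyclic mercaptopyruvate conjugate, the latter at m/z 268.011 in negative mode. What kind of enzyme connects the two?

Most of you will say an aminotransferase, because the cysteine nitrogen is gone. But when did it leave? Our product is a 4-hydroxy compound, and it can arise spontaneously during purification from a 4-amino analogue that still carries that nitrogen. We may have made it ourselves.

So inject fresh, crude extract first, beside a plain-diet control. Look 0.984 daltons lower, at 267.027, for a peak that elutes earlier on reversed phase. Check again after each cleanup step. If that peak shrinks as the hydroxy peak grows, you are watching the conversion.

Next, feed the conjugate made with [¹³C₃,¹⁵N]cysteine. The hydroxy form should gain three daltons, and the amino form four if it keeps the nitrogen. Both then sit at nominal 271, so tell them apart by retention time.

Retained nitrogen points toward oxidation of the amino group, perhaps by an L-amino acid oxidase. This idea rests on sulforaphane in one beetle species, with no enzyme identified, and transamination could run alongside it. Before cloning, ask whether tissue extracts need oxygen or a keto acid.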